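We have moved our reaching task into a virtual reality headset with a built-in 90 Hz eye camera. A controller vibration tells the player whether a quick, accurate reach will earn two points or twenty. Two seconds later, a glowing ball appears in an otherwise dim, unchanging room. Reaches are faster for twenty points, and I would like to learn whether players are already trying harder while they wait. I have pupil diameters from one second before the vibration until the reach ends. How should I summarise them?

Give each player one dilation rate per prize level. The tempting summary, late diameter minus pre-vibration diameter, can come out flat despite a real incentive effect. Effort seems to be summoned just before it is needed, so the slow pupil has started climbing but has gained little size when the ball appears. A reference taken two seconds earlier probably adds drift as well.

Remove tracking losses, align trials to the ball, and average by player and prize. Regress diameter on time in seconds from about −700 to +200 ms. The time coefficient is the rate, and your test is the within-player difference between prizes. The fit would normally run to +300 ms, but a glowing ball can trigger a light reflex, so stop early.

The starting time is only a provisional guide. Before viewing the prizes separately, set it where the pooled trace makes its last upward turn. Afterwards, verify that a line describes this stretch reasonably and that slightly different endpoints give the same ordering.

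Faster dilation for twenty points would support greater preparation, although excitement about the prize could contribute. Keep mean diameter as a supporting measure.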